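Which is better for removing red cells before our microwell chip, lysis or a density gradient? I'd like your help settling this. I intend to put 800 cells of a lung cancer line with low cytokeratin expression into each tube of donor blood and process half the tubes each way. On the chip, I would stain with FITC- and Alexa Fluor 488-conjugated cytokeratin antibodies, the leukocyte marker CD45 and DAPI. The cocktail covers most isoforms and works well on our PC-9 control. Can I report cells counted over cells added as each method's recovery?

That ratio would blame your preparations for losing cells that are sitting on the chip. When low-cytokeratin lung cancer lines are spiked into blood and counted in microwells, such a directly labelled cocktail misses about nine cells in ten, despite its isoform coverage. PC-9 hides the problem because it is rich in cytokeratin.

Stain indirectly, with unlabelled antibodies followed by a fluorescent secondary. This raises detection of such cells to roughly half to three-quarters. Why the remainder escape is unsettled, so give your cells an independent label too.

1. Prelabel the cancer cells with a fixable tracker dye in a spare channel, then spike and process the blood.
2. Immobilise, fix and permeabilise the cells. Work at room temperature in PBS with 1% BSA and 0.05% Tween 20, and add Fc receptor block at 1:10 to both antibody solutions.
3. Incubate for 30 minutes with unlabelled cytokeratin clones CK3-6H5, AE1 and AE3 at 5 µg/mL. Wash three times.
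4. Incubate for 20 minutes with subclass-specific Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL, CD45-PE clone 5B1 at 1:11 and DAPI at 0.5 µg/mL. Wash three times. Clone 5B1 is IgG2a. Do not substitute a mouse IgG1, which the secondary would bind, making leukocytes look cytokeratin-positive.
5. Set thresholds using unspiked blood and a control without the cytokeratin primaries.
6. Count the tracker-positive cells, then score how many are nucleated, cytokeratin-positive and CD45-negative.

Tracker-positive cells divided by cells added gives physical recovery. The fraction of tracker-positive cells scored as tumour cells gives the stain's detection rate. Report both, choose the preparation with the better physical recovery, and use indirect staining for this line from now on.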